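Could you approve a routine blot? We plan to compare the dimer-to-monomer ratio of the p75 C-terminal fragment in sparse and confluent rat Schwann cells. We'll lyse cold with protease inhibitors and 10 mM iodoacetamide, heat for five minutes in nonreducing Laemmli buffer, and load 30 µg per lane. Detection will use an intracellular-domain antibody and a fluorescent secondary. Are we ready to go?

Your ratio assumes that both forms will run cleanly with their disulfides untouched. Protein prepared that way sometimes stays tangled with other material, and its signal ends up outside the boxes you draw for quantification.

With p75 fragment, the result can be a heavy smear and too little monomer, probably from aggregation, even with thiols blocked. Both cultures could look richer in dimer than they are, and not necessarily by the same amount.

So make one change, and put 1% β-mercaptoethanol in the buffer for every sample. That clears the smear but keeps the Cys257-linked dimer, which ordinary 5% buffer puts at risk. The figure is one lab's working value, so try a single lysate at 0%, 1% and 5% first, leaving blank lanes between them. At 1%, look for distinct monomer at 25–30 kDa with dimer still near 50 kDa.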